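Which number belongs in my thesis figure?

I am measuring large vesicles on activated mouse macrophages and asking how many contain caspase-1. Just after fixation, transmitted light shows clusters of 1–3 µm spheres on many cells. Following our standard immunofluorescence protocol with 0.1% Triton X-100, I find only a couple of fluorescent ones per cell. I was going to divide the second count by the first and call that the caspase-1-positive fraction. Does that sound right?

Gaps like this arise when detergent removes fragile vesicles from otherwise intact fixed cells, so your ratio would score missing vesicles as negative. A mere 0.01% SDS with 0.004% Triton can release them. Start over using 0.0015% SDS and 0.0006% Triton X-100 in PBS for 8 minutes at room temperature, followed by one gentle rinse and detergent-free staining. You may still lose something like half, so the stained count will fall short of the original. Recount in transmitted light to check your own loss, and give the positive fraction among the vesicles that remain.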